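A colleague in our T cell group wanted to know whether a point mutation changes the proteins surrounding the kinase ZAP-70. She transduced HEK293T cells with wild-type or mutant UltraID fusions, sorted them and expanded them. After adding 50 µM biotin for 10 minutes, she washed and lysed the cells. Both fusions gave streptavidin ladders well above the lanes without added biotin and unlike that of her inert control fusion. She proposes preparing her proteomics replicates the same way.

Her plan is sound. The short pulse can fail in activated, expanded primary human T cells, where 500 µM biotin for 16 hours is a sensible starting point. Although ZAP-70 is a T cell protein, her host cells are HEK293T, and her controls show that they label properly. Raising the dose and incubating overnight would blur the timing and could add background. She should keep 50 µM for 10 minutes, wash well and submit the replicates with the same controls.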